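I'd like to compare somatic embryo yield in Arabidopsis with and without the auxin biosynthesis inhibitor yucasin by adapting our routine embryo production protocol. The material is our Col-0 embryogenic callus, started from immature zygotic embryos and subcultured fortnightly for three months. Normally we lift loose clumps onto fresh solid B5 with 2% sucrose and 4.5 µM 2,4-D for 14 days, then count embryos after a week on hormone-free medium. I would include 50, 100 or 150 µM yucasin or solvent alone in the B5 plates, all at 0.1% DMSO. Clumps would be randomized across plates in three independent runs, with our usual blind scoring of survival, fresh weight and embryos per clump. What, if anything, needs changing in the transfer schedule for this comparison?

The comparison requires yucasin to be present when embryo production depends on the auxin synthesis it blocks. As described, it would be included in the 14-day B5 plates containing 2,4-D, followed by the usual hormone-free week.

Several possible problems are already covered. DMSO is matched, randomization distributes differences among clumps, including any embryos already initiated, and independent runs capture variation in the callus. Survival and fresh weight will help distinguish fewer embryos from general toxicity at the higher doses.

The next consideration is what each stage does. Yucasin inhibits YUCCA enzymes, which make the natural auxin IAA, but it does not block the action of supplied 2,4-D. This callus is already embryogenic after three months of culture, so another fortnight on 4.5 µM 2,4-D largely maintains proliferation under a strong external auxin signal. What matters, then, is whether that supplied auxin makes the tissue's own synthesis dispensable. The inhibitor's mechanism cannot answer this, but experimental evidence in Arabidopsis cultures, though limited, indicates that it does not. Yucasin at about 50 µM and above tends to lower embryo yield even when given only alongside 2,4-D, apparently because cells need their own IAA to retain embryonic identity. A fortnight spent maintaining embryogenic tissue is therefore a relevant treatment window. How strongly this particular callus responds is what the dose series will measure, and the common hormone-free week lets every group develop its embryos under the same conditions.

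The move onto the inhibitor also needs no special handling. These are established cultures, lifted as loose clumps onto their routine medium, with no dissection from which to recover. If a dose nevertheless kills or stunts them, the survival and fresh weight scores already planned will show it beside the embryo count.

Nothing in the transfer schedule needs changing. Clumps should go directly onto the yucasin or solvent plates for 14 days, then onto hormone-free medium for a week, with the result described as the effect of yucasin during culture on 2,4-D.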